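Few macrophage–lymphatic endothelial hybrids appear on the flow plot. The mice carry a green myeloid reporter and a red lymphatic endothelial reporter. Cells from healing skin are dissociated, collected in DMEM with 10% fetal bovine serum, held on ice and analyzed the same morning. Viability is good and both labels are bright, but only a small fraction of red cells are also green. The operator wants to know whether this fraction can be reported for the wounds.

A low count can be caused by the medium when macrophages and endothelial cells are expected to fuse during several days of co-culture. Serum-rich medium nearly abolishes that signal, which is why such cultures are moved to serum-free DMEM with 1% albumin after attachment. These cells, however, go straight from the animal to the cytometer. Any hybrids formed in the skin, and serum in the collection tube will not undo them. Keep the medium and complete the normal analysis.

1. Process wounded and unwounded skin identically. Keep the suspensions cold, filter out clumps and add a viability dye.
2. Set compensation with single-color controls, and use tissue without reporters to establish autofluorescence.
3. Combine green-only and red-only tissue before dissociation. This reveals how many double-positive events arise from handling alone.
4. Exclude debris, dead cells and doublets. Check that the scatter gate retains large cells, and collect enough events to count a rare population.
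5. Calculate 100 × double-positive cells / all red cells for each animal, and compare it with the mixed-tissue background.
6. Sort some double-positive cells for microscopy. Look for both reporters throughout the cytoplasm and multiple intact nuclei. Red fragments inside a green cell suggest engulfment. Check reporter specificity as well, since one cell can express both without fusing.
7. Report the fraction with its background and its variation between animals. Describe the events as double-positive unless there is further evidence of fusion, and examine tissue sections if you suspect that dissociation loses large cells.

A small fraction that passes these checks is a valid result for the recovered cells. Plating and starving them to raise it would measure their capacity to fuse under stress, which does not tell you how common hybrids were in the wound.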